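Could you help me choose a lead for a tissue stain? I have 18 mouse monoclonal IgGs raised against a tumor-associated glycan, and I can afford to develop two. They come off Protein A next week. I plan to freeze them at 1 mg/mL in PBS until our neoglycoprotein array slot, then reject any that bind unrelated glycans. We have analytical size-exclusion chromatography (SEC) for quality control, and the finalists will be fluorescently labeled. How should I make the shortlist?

The usual approach is to freeze in plain PBS and trust a clean SEC peak. However, freezing can create selective-looking glycan binding while barely changing that peak, so you could reject your best clone for cross-reactivity it acquired in the freezer.

Keep acid elution brief, follow with preparative SEC if possible, measure concentration and hold back an unfrozen portion for early profiling. Before freezing the rest, mix four volumes with one of 1 M trehalose, giving 0.2 M, and multiply the concentration by 0.8. Albumin at 1% also protects, but would interfere with your labeling. Quickly freeze single-use aliquots, store at −80 °C and thaw once.

Judge quality on the array. Include an identically handled antibody against a protein, and run it fresh and deliberately freeze–thawed in plain PBS to reveal vulnerable spots, such as dinitrophenylated albumin. If a candidate binds those spots, retest fresh material before rejecting it. Confirm the finalists independently.

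Evidence for protection during long storage is lacking, so compare thawed samples with their early profiles before ranking.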